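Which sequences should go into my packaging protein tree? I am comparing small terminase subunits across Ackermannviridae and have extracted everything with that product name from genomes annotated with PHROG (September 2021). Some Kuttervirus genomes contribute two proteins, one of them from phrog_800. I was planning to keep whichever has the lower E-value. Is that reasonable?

An E-value tells you how convincingly a protein matches a family and nothing about whether that family was named correctly. Your rule could therefore put unrelated proteins in one tree. Take the copy adjacent to the large terminase gene. Then inspect the other's structural hits and surrounding genes. Kuttervirus phrog_800 is probably a deoxynucleoside kinase, since it resembles those enzymes structurally and lies in a distant nucleotide metabolism cluster. Once you confirm both features in your genomes, relabel it as a putative kinase, document why, and leave it out of the alignment.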